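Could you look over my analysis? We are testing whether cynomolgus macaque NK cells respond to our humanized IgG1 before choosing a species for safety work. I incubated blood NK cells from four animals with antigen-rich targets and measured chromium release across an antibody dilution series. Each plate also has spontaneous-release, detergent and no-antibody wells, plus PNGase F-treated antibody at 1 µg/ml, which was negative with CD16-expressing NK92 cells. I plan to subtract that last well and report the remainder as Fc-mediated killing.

That remainder could understate Fc-mediated killing and turn your low doses negative. Primary NK cells can be far more sensitive than NK92 cells. With human effectors, a deglycosylated antibody can act like a roughly 200-fold weaker parent, reaching about 40% of its lysis by 1 µg/ml. Those figures rest on one antibody and may not transfer to macaques, so measure the effect yourself.

For each animal, titrate both preparations in tenfold steps from 0.0001 to 1,000 ng/ml. Calculate specific lysis as 100 × (sample − spontaneous)/(maximum − spontaneous), then subtract that animal's no-antibody lysis from both curves. You can already correct your existing plates this way.

Fit four-parameter logistic curves and compare log EC50 and maximum lysis within animals. If the treated antibody never levels off, give its top-dose lysis and the concentration shift at equal lysis. Call it silent only where it matches the no-antibody wells. If it rises above them, check for leftover glycosylated antibody and test Fc dependence with F(ab')2 fragments.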